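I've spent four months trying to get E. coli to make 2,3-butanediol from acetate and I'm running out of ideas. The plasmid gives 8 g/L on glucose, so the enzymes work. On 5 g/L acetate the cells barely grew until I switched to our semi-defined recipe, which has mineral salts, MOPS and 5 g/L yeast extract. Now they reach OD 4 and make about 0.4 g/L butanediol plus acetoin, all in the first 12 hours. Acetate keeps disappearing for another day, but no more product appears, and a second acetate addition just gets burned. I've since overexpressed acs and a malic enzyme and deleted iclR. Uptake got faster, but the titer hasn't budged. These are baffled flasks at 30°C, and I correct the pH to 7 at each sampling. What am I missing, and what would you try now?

Your product is probably coming mostly from the yeast extract, which can support growth while almost no acetate becomes diol. Five g/L can account for 0.4 g/L, and exhaustion of its usable amino acids would explain the stop at 12 hours. Butanediol needs two pyruvates, and acetolactate synthase needs a fairly high pyruvate concentration. Acetate alone keeps that pool low, so faster uptake just feeds respiration.

I would pause cloning and replace the extract with a single 0.9 g/L dose of aspartate, which helps start growth and production on acetate, though why is unclear. Malate and succinate are poor substitutes. Add vitamins, in mg/L: thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Inoculate washed cells at OD 0.5.

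Run both media in duplicate, with and without acetate. Include 2.5 and 10 g/L yeast extract, and zero and double aspartate, since the need varies by strain. Sample at 6, 12, 24 and 48 hours. If product tracks yeast extract and barely falls without acetate, you have your answer. Judge each medium after subtracting its acetate-free control, because total titer may not rise at first. If production continues after aspartate runs out, build titer with pulses of acetate alone.

Use a host lacking ldhA and adhE if you have one, or make those your next deletions. They can help even in aerobic culture, but compare with the parent.

If production still stalls, add acetate together with yeast extract or pyruvate, each at 2 g/L, with matching acetate-free controls. If pyruvate works, look at the step from C4 to pyruvate, starting with your malic enzyme's activity. If only yeast extract gives net product, suspect another nutrient or a need for growth, and test amino acid groups. If nothing works, give those cells glucose. No product then points to lost plasmid or pathway activity.

Your pH may also be contributing, since acetate consumption can push it above 8 between samples. A reactor held at pH 7 with acetic acid, with acetate around 2 to 3 g/L, handles both pH and feeding. Keep it aerobic because acetate metabolism needs respiration, and keep counting acetoin, which may dominate.

As a fallback, grow and induce on glycerol plus acetate, wash, and resuspend at OD 10 to 20 in nitrogen-free acetate medium, so growth cannot compete for pyruvate. Before claiming a yield, confirm incorporation with 13C-acetate, since acetate could raise the titer simply by supplying energy.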